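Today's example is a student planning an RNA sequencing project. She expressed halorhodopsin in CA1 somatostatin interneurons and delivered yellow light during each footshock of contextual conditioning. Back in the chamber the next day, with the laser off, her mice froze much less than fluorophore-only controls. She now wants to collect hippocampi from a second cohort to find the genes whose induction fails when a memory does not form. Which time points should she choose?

Before she picks any, ask whether these mice really lack a memory. Silencing those interneurons disinhibits some pyramidal cells, probably drawing them into the trace. The chamber alone may not reactivate them, although renewed silencing can. She could end up sequencing mice that learned.

So she should turn the light back on. A day after training, she tests without shocks in both the training chamber and a distinctly novel one, counterbalancing their order and that of the laser-off test. Each session runs two minutes off, three on and two off, at the training light settings. She subtracts first-period percent freezing from freezing under light and compares that change with her controls. Opsin mice shocked without light should show no rise.

A reversible, pairing-dependent rise in either chamber means a fear memory formed, and her project becomes one about poor access to it. If recall stays poor everywhere despite verified silencing, impaired formation or consolidation is plausible, though unproven. Labs report mixed results here, so she must check her own preparation before collecting tissue.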